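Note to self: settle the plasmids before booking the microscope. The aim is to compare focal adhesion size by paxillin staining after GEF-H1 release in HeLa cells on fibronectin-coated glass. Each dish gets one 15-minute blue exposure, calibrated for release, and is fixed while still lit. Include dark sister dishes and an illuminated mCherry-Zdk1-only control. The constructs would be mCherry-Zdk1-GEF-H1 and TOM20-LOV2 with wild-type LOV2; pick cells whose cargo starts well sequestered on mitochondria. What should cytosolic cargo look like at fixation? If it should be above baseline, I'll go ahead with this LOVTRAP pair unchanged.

The mCherry signal in a fixed cell records where the cargo was when fixation immobilized it. To read that as GEF-H1 release, light must move the cargo off mitochondria, and the cargo must stay off until it is fixed.

Which way does this pair switch? Zdk1 binds the dark state of LOV2. Blue light unfolds the C-terminal helix of LOV2 and weakens that binding, so the cargo disperses into the cytosol. Placing TOM20 at the N-terminus leaves that helix free for Zdk1 to recognize in the dark. The direction and the construct orientation both suit the aim.

Could the cargo be recaptured too soon? Wild-type LOV2 recovers on a scale of tens of seconds to about a minute, so carrying a dish through darkness to the fixative could erase much of the release. These dishes receive an exposure calibrated for release and are fixed while still lit. Molecules that recover are excited again, and there is no dark interval. A slower-recovering mutant would therefore solve no problem here.

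Might the baseline already be too high? Excess cargo can saturate the trap and leave GEF-H1 free in the dark, but choosing cells with good initial sequestration addresses that. Some mitochondrial signal may remain under illumination, which is compatible with a useful rise in the cytosolic pool.

The last link runs from free cargo to paxillin patches. Fifteen minutes is a reasonable interval for RhoA activation and contractility to alter adhesions on fibronectin. Blue light or release of the tag alone could conceivably affect them too, but the illuminated mCherry-Zdk1-only control covers those possibilities, while the dark sisters account for expression and leak. Whether adhesion size actually changes is the question the experiment exists to answer.

Cytosolic cargo should be above its dark baseline at fixation, with correspondingly less on mitochondria. Go ahead with the pair unchanged and book the microscope.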